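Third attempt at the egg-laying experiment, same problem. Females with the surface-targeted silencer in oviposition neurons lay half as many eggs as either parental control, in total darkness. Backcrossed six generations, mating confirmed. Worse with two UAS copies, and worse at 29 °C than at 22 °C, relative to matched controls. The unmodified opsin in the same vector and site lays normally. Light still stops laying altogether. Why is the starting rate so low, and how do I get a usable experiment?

You're probably expressing too much of the surface-targeted version. Trafficking signals deliver opsin to the membrane more efficiently, so a vector that suits the unmodified version can overshoot and impair neurons in darkness, possibly through leak current or overloaded membrane trafficking. The copy number and temperature effects fit, since GAL4 is stronger at 29 °C. I'd try these in order:

1. Test the unmodified opsin under light. If it stops laying, use it.
2. Otherwise, use one copy at 18 to 22 °C, or a weaker driver or fewer UAS repeats (5×UAS at the same site, if yours has more). Complete silencing suggests you have expression to spare, but recheck it at the lower level.
3. Add tub-GAL80ts, rear at 18 °C, and induce adults at 29 °C for one to two days. A restored baseline suggests developmental or cumulative damage.

Alongside, exclude light leaks and omit retinal. Rescue without retinal suggests channel activity, while no rescue points towards protein burden.

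Aim for dark laying that matches identically treated parental controls. Failing that, switch silencer, for example to plain GtACR1.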